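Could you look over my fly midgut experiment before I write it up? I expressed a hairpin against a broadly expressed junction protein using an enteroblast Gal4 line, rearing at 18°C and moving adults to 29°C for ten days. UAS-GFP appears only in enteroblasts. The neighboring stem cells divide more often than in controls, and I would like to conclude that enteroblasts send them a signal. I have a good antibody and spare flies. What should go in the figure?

Put in an antibody stain that measures the junction protein in the GFP-negative stem cells, after the same rearing and ten-day shift. Your conclusion requires those cells to have kept the protein, and their lack of GFP cannot establish that. Gal4 activity too faint to show with a reporter may still drive effective RNAi, and depletion in a precursor may carry over to its descendants.

The ovary offers a warning. There, c587 visibly labels escort and early follicle cells, but its knockdown can extend to cap cells even when flies are kept at 18°C until adulthood. That evidence is qualitative and limited to a few proteins. It cannot tell you how far your gut driver reaches, so build your own map.

1. Identify cells independently of Gal4. Use Delta for stem cells, a Notch activity reporter for enteroblasts, Prospero for enteroendocrine cells and large polyploid nuclei for enterocytes. Score all four.

2. Stain and image knockdown and control guts together. For each type, subtract background and divide the knockdown intensity by the control intensity for that same type. Different types may start at different levels. Remember that a shared junction contains signal from both cells.

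3. Use a population as an internal staining reference only once you know it is unaffected.

4. Confirm the pattern with an independent hairpin. Weak hairpins and stable proteins may give a narrower territory.

5. Stain guts before the shift, even if they look healthy. If depletion has begun, Gal80ts can limit it, although it will not block faint driver activity once the adults are warm.

If stem cells retain the protein, you can argue that they are responding to the depleted cells. If they lose it, their extra divisions could be their own defect. You would then need a second driver or enteroblast-specific rescue, validated with the same antibody.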